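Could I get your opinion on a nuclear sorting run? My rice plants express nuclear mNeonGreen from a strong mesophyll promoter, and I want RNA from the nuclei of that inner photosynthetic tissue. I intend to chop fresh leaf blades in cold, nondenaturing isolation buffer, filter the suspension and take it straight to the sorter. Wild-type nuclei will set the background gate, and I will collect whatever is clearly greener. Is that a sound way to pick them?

The usual approach is to call dim nuclei negative, and its flaw appears when sample preparation has dimmed the reporter. In rice leaf mesophyll, formaldehyde fixation followed by the clearing solution ClearSee leaves mNeonGreen barely detectable, even after overnight fixation, although the same protein shows clearly in live, scraped leaves. Your nuclei go from fresh leaf to sorter without meeting either fixative or clearing solution, so that loss cannot arise. Keep the suspension cold, set your gate on wild type and collect the green nuclei as planned.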